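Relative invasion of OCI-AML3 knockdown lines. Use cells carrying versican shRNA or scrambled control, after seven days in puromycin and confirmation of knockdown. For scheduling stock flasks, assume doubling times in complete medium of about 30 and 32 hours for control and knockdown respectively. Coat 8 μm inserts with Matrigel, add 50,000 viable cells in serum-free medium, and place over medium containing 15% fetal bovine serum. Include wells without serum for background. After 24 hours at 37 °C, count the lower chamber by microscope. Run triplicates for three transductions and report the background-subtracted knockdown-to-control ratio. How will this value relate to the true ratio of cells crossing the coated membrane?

Let's follow one cell through the day. It has finished a week in puromycin and been counted as viable, and we now wash it into serum-free medium and place it on Matrigel. It settles, meets serum factors diffusing up from below, and spends hours working through the gel and a pore. Its hairpin is stably expressed, so versican stays low throughout. Once across, it drops into 15% serum, where it may divide before we count it.

That gives us a possible bias, because we count descendants as well as the cells that crossed. Let's take the extreme case, in which every cell crosses immediately and grows at the full rate for 24 hours. Controls multiply by 2^(24/30), or about 1.74, and knockdown cells by 2^(24/32), or about 1.68. The ratio is therefore multiplied by 0.97. Real cells arrive over the course of the day and have less time below, so the bias is probably nearer 1–2%. To fake even a 20% deficit, knockdown cells would need a doubling time of about 50 hours with that same immediate crossing. The scheduling figures are approximate, but they suggest nothing like that.

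We should also ask whether our cell stays stuck beneath the membrane and escapes the count, since versican can affect adhesion. OCI-AML3 cells grow in suspension, however, and we are giving them no differentiating stimulus, so most should fall into the well. A substantial fraction would have to stick, and to differ between the lines, to move the ratio much. That is unlikely here.

We can therefore expect the background-subtracted ratio to closely track the true ratio of cells crossing in response to serum. Growth should lower it by only about 1–3%, so a true 0.50 would read roughly 0.49. That is smaller than ordinary insert-to-insert variation, and we can report it without correction.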